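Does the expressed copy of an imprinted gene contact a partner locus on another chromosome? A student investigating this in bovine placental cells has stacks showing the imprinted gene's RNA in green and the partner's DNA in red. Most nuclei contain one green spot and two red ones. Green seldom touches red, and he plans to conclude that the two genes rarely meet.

**What has he actually measured?**

He has measured how often an RNA focus adjoins the partner locus. The imprinted gene itself is invisible. If its RNA accumulates elsewhere, real contacts will be missed and false ones may appear. Evidence for such displacement is narrow, so he must test this transcript in this tissue.

**Which experiment must precede the contact count?**

He needs RNA–DNA FISH that includes the transcript's own locus. He should detect the RNA in undenatured cells with tyramide, then denature and probe both genes in separate colours. Where both source alleles are visible, he calculates d = √(Δx² + Δy² + Δz²) from the RNA to the nearer one. He then reports the fraction within a cutoff set by his resolution, for example 1 µm.

**How does the outcome change his analysis?**

If the RNA consistently adjoins one allele, he scores contacts between that allele's DNA signal and the partner's. If many spots are distant, he needs another validated tag, because even the nearest allele may not have produced them.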